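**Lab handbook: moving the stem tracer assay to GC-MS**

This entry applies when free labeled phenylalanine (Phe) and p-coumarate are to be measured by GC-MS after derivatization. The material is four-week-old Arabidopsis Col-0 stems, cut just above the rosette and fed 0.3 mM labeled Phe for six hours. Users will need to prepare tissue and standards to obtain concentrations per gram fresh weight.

1. **Rinse the stems three times.** This reduces carryover of medium.
2. **Extract the bottom 2 cm separately, pooling ten pieces.** Both labeled compounds are roughly twenty- to thirtyfold more concentrated there. Whole-stem grinding dilutes them before any instrument sees the sample.
3. **If you need upper tissue, profile it first.** Measure labeled and unlabeled forms in successive 2 cm pieces from three replicate sets, to see how steeply label falls.
4. **Include briefly dipped, rinsed stems in that profile.** A high reading reveals carryover, so rinse better and repeat.
5. **Where label drops steeply, give upper segments their own standards.** Basal standards may miss them. Center the range near one-twentieth of the basal concentration, trying 0.2–100 nmol/g fresh weight for labeled Phe and 0.02–10 nmol/g for labeled p-coumarate.

**Is this sure to work?** Under these conditions, the base does give the strongest signal. The upper ranges are only a first attempt and are not guaranteed. Confirm that they bracket your samples, and shift the standards if they don't.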